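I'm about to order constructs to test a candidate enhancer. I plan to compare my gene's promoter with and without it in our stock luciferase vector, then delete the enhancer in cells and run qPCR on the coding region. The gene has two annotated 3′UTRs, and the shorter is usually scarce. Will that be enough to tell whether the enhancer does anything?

Both assays could miss an enhancer that improves cleavage at a weak proximal polyadenylation site. Stock vectors' SV40 sites leave little room for improvement, and coding-region qPCR pools the isoforms. Order a second reporter pair with SV40 replaced by roughly 100 bp spanning your proximal site. That pair's enhancer fold change gives net output, and dividing it by the SV40 pair's fold change estimates processing. After deletion, measure long-to-total mRNA as well as total, including under stimulation. Nobody knows how common this mechanism is, so let those measurements decide.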